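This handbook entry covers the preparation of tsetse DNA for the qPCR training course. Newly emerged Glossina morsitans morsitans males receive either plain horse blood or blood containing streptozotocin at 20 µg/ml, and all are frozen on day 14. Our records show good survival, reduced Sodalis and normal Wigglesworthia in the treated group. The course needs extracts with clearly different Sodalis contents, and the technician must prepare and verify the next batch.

1. Keep the established dose. It would be unsuitable for breeding females, in which 2.5–20 µg/ml withers the ovaries and stops larviposition after one cycle despite normal Wigglesworthia. Such females need 0.5 µg/ml in every meal instead. These flies are males destined for the freezer, so that restriction does not apply.
2. Feed both groups about every 48 hours from one blood batch, so that diet differs only in the drug.
3. Freeze both groups on day 14 and extract them identically, because age and handling can affect measured symbiont density.
4. Quantify a single-copy Sodalis gene, such as exochitinase, and a single-copy host gene. Divide the first count by the second to correct for DNA input, and include a no-template control to reveal contamination.
5. Accept treated extracts whose ratios fall clearly below the untreated range, since the class needs an obvious contrast.
6. Label each tube with its dose and ratio. The material is suitable as PCR template, although drug toxicity could confound any reuse of spare flies for physiology.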